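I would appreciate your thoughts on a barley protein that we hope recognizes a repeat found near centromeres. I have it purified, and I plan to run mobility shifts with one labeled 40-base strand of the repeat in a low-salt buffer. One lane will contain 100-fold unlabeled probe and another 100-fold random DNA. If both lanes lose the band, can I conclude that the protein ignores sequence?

A band fades when competitor draws protein off the probe, and even a weak competitor can do that if there is enough of it. Two empty lanes therefore cannot establish equal affinity. A viral telomere-binding protein, U94, shows this pattern in vitro yet discriminates sharply between repeat and scrambled strands when measured directly under different conditions, for reasons still unsettled. That makes barley worth checking. Titrate your protein against each repeat strand, the duplex and scrambled controls of equal length and composition, all in one buffer, and let the apparent dissociation constants decide.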